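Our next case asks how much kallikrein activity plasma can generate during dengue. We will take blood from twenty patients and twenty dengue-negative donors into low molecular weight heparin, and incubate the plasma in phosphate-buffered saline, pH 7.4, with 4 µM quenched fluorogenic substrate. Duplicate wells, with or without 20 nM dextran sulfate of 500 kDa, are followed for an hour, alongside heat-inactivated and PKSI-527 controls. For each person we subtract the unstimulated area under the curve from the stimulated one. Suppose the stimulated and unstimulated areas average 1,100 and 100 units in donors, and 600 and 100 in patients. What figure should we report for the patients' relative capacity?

Dextran sulfate provides a negatively charged surface on which factor XII is activated and converts prekallikrein to kallikrein. The extra fluorescence in stimulated wells therefore tells us how much activity the plasma can generate on demand. The heat-inactivated wells check for nonenzymatic signal, and inhibition by PKSI-527 checks that the cleavage comes from plasma kallikrein.

We might pause over the anticoagulant, because heparin is also a sulfated polysaccharide. Could it trigger the contact system before we add our stimulus, or suppress the response? Low molecular weight heparin has short chains that make a poor activating surface compared with 500 kDa dextran sulfate, and it only modestly helps antithrombin inhibit kallikrein, whose main plasma inhibitor is C1 inhibitor. Our numbers fit that expectation. Substantial activation by heparin should raise the unstimulated signal, yet this is just 100 units in both groups. Strong inhibition should flatten the response, yet donor plasma rises elevenfold. Both groups also receive the same anticoagulant, so a modest proportional effect would cancel in the ratio. Heparin gives us no reason to alter the comparison.

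We can now subtract each baseline. Donors generate 1,100 − 100 = 1,000 units, and patients generate 600 − 100 = 500 units. Because the mean of individual differences equals the difference of the means, these are also the averages we would obtain person by person. We average the duplicate wells first and use the twenty individuals in each group to calculate a confidence interval.

Dividing 500 by 1,000, we report that the patients' capacity to generate kallikrein activity in response to dextran sulfate is 50% of that of the donors.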